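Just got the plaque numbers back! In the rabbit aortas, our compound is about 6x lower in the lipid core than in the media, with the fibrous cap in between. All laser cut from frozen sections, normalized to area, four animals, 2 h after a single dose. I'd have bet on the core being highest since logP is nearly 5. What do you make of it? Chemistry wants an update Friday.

It may well be real, but check recovery before interpreting it. Laser-cut samples can under-read a lipophilic compound by different factors in different tissues, which could explain much of your gap even with passing QCs and four animals agreeing.

Before Friday, hand-dissect plaque and media from the same rabbits, homogenize them, and compare each with matching laser-cut tissue, correcting each by its own recovery. If you can't isolate core, borrow the whole-plaque factor and label that an assumption. Also confirm that the sections saw no stain or solvent, and re-extract the core residues, or fresh cuts, with isopropanol or MTBE, since acetonitrile can leave drug in lipid. Compare IS responses for suppression, and check for holes or calcification, which make area overstate the tissue collected.

If the gap holds, it probably reflects slow delivery. The core is essentially avascular, and a highly bound compound with logP near 5 diffuses slowly through tissue. At 2 h you're measuring access more than affinity, and the intermediate cap fits that.

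I'd tell chemistry that the compound reaches the core, but the sixfold gap is unresolved pending recovery checks, and it's too early to redesign. Sampling at 24 h and after repeat dosing should show whether core levels rise.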